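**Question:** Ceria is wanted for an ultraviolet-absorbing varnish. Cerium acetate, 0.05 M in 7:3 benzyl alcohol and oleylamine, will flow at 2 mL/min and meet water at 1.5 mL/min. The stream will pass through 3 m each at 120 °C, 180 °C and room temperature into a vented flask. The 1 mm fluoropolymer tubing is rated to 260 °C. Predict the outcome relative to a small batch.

**Model answer:** Heat damage to the plastic is the obvious fear, but the hottest zone is 80 degrees below its rating.

The significant feature is that two largely immiscible liquids are heated to a temperature between their boiling points. In an open channel, the more volatile one expands into gas and can push the other forward, while dissolved reagents continue reacting in the remaining liquid.

Here water supplies the gas, and the organic droplets hold the growing ceria. Transit will be quicker than the nominal 40 seconds per zone. Anyone treating this as a fault, and omitting the water, would turn a working reactor into a clogged one.

The water will boil, and it should be allowed to. The line stays clear, probably because steam keeps the droplets travelling, and adding back pressure might undo this. It is known for this recipe, though not deducible from the boiling, that the product consists of uniform single crystals with the batch shape, about 6 nm across instead of 3 nm. Output should be near 16 mg/min, some twenty times the small-batch rate. Run the plan unpressurized, with the outlet secured behind a hood shield, and wash the yellow particles from the lower phase with ethanol and cyclohexane.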